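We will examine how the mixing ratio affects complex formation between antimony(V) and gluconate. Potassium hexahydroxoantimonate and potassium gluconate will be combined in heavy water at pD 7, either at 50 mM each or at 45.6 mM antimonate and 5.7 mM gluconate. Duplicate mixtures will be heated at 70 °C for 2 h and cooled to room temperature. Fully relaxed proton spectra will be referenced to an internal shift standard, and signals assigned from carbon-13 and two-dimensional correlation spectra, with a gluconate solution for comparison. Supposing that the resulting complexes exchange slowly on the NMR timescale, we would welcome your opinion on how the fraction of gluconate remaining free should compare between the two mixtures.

Let's start with a 1:1 equilibrium, where the ratio of bound to free gluconate is proportional to free antimonate. Total antimony is similar in both tubes, but 50 mM gluconate can consume much of it, whereas 5.7 mM leaves about 40 mM or more available. With a purely illustrative binding constant of 100 per molar, we get roughly 36% free gluconate at equal concentrations and 20% with excess antimonate.

Could heating mislead us? It would have to destroy substantial gluconate or change the binding enough to reverse that order. Gluconate is robust at neutral pD, and antimonate is a sluggish oxidant there, so two hours at 70 °C should mainly speed complexation. We might retain a distribution established while warm, but both mixtures share that history.

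We might also form complexes with two gluconates per antimony, which would narrow the gap. They would have to dominate to reverse it, and that seems unlikely with at least one antimony available per ligand.

So we expect a smaller free gluconate fraction in the 45.6 mM antimonate, 5.7 mM gluconate mixture. Slow exchange lets us measure it by integrating a resolved free signal against the corresponding free and bound signals combined.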